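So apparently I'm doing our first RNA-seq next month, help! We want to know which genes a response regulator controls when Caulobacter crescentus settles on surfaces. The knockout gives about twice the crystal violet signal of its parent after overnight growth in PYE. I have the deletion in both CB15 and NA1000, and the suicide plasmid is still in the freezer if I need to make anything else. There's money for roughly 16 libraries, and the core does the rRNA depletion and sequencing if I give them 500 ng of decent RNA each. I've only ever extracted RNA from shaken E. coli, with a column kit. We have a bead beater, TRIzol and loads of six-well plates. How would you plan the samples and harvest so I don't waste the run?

Use CB15 and its knockout, since NA1000 has an hfsA frameshift and makes no functional holdfast. Sequence both genotypes, attached and unattached from the same wells, on four separate days, giving 16 libraries. You needn't build anything new.

Pilot the yield now. Dilute exponential cultures to OD660 0.05 in 3 mL PYE per well at 30°C, and try 4, 8 and 16 hours. Choose the earliest time when attachment differs and the parent gives about 1 µg RNA. Start by pooling one or two plates per sample, and match growth phase between strains.

Working one plate at a time, collect the liquid into one-fifth volume of ice-cold 5% phenol in ethanol, pellet it and add TRIzol. Rinse the wells once, quickly, with warm PYE, then scrape straight into 1 mL TRIzol, carrying it between wells. Be quick, as TRIzol attacks polystyrene. Freeze at minus 80°C.

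Extract in batches containing all four sample types. Heat at 65°C for 10 minutes, bead beat, separate with chloroform, then column-purify the aqueous phase with DNase treatment. Aim for RIN above 8, and check that the core's depletion works on Caulobacter. If yield is poor, switch to large Petri dishes.

Analyse genotype, fraction and their interaction in DESeq2, including day. The interaction picks out attachment-specific regulation, though some hits will be indirect.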